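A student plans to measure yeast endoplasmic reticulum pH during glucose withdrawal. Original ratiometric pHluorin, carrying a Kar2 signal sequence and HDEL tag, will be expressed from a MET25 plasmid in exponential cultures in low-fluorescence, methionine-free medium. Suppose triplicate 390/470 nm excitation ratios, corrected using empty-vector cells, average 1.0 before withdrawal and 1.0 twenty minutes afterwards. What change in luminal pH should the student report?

An unchanged ratio means an unchanged pH only if the probe responds to pH where it sits, and that is the weak point here. Original ratiometric pHluorin works well in the cytosol, but it lacks the superfolder mutations. In the oxidizing ER, slowly folding GFP variants can form intermolecular disulfides through their two cysteines before the barrel closes, leaving misfolded protein with no chromophore. Kar2 targeting and HDEL retrieval do nothing to prevent that.

Losing some brightness would be harmless, since a ratio cancels the amount of probe. The loss matters when the remaining signal approaches cellular autofluorescence, and that is likely for this variant in the yeast ER. Low-fluorescence medium doesn't remove the cells' own background. Subtracting empty-vector cells then leaves two small residuals, and modest differences between the strains can give a repeatable ratio with little relation to luminal pH.

The biology adds to my doubt. Glucose withdrawal normally acidifies the yeast cytosol within minutes, by roughly half a unit to a unit, and the ER is permeable enough to protons that it should broadly follow. A working probe should readily show that by twenty minutes. The ER could conceivably hold its pH, but an uninformative signal is the likelier explanation for 1.0 at both times.

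The student therefore shouldn't report a pH change from these data, including a change of zero. The accurate statement is that the ratio was unchanged and luminal pH was not determined. I'd compare both raw channels with the empty-vector cells and calibrate permeabilized cells from pH 5 to 8, expecting a weak signal and a flat or erratic curve. Then I'd repeat the experiment with superfolder pHluorin carrying the same targeting sequences, confirming its ER localization and calibrating it in situ. That will most likely reveal acidification, whose size has to be measured.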